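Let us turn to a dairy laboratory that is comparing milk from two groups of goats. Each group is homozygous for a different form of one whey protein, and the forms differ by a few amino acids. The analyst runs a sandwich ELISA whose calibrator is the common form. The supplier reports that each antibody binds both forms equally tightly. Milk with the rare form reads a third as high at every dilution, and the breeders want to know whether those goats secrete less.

We cannot tell them yet. Think about what the detector encounters: a protein already held by another antibody. The supplier never tested that state. Being held might alter a remote part of one form, although that explanation remains tentative. Whatever the cause, related forms can differ about fourfold in response despite matching affinities. Would diluting expose this? No, because a third of the true value halves just as neatly as the true value does.

So we isolate each form from the corresponding milk by the same procedure and establish its concentration by ultraviolet absorbance. We titrate both on one plate, in milk depleted of the protein, fit four-parameter logistic curves, and see whether they are parallel. Now comes the decisive calculation. Divide the rare form's apparent concentration on the kit curve by its known concentration. That is its response factor, and you cannot borrow it from another protein.

We then read each goat against the matching form, checking about five levels of added protein on several days. Old results can be divided by the factor only if it is constant. Only a gap that survives belongs in the breeders' report.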